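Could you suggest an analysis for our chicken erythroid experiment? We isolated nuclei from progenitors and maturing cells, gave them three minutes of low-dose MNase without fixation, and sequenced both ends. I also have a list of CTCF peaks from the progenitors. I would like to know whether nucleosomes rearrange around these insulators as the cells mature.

Make two profiles per stage: 162–188 bp for the surrounding nucleosomes and 122–137 bp for whatever occupies the motif. Leave 138–161 bp out of the first, despite the cost in reads. Occupied CTCF sites can release fragments almost as long as a nucleosome core, so an ordinary 130–200 bp filter could make altered binding look like remodelling. Your gentle digest leaves linker on many nucleosomes, which lets you separate them by length.

Findings differ among labs, and these cutoffs may not suit chicken. Plot length against midpoint distance from the motif in the more strongly bound stage, and put the lower nucleosome cutoff above the central cluster. Keep the same cutoffs for both stages, provided digestion is comparable.

Look for a short-fragment peak between long-fragment arrays. That peak could include fragile nucleosomes, so test whether central H3 ChIP signal drops from light to heavier digestion. Obtain CTCF ChIP at both stages too, because a shrinking peak between intact arrays does not establish that CTCF has gone.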